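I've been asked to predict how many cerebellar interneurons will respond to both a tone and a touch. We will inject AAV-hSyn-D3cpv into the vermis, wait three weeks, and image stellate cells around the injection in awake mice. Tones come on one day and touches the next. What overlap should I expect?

This requires cells to stay functional through a long exposure. Cumulative injury silences cells, and silence can resemble selectivity. Yeast given pheromone plus sorbitol often die, for unknown reasons, making two compatible responses look mutually exclusive.

My stellate cells will have carried the vector for weeks. I'd expect sparse fields and too little overlap, with any cell failing overnight labelled "tone only".

The evidence is slim, but these interneurons are imageable by days 3–4 and usable only to about day 6, or day 12 with mannitol. I'll habituate the mice before surgery and give 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus. I'll record on days 5 and 6, counterbalance the stimuli, and check on day 9 that the scored cells are still intact.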